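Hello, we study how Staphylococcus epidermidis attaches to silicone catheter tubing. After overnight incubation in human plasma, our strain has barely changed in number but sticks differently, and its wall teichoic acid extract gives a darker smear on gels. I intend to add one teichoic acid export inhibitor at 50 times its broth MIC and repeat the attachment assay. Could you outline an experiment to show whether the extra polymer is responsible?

First establish which inhibitor actually holds the polymer at baseline in plasma, by comparing drugs that act at different steps. In non-multiplying S. aureus in serum, the export inhibitor targocil can leave D-alanylated teichoic acid elevated far above its MIC, whereas TarO inhibitors can prevent the rise. That evidence is narrow and may not transfer to your species, but it shows why a multiple of the MIC is insufficient.

Prepare exponential broth cells and four cultures in one plasma batch: solvent, your export inhibitor, tarocin A1 and tunicamycin. Try the last two at 64 and 128 µg/ml respectively, throughout the incubation, and confirm by plating that viability holds.

From equal cell numbers, quantify polymer on alcian blue-stained native gels and D-alanine enzymatically. Work out (drug − broth)/(plasma − broth) for each readout that rises. Take a treatment into the attachment assay only when this is near zero, and otherwise revise the dose or compound.

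Look for agreement between successful inhibitors, and measure peptidoglycan too, since tunicamycin can also reduce its synthesis.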